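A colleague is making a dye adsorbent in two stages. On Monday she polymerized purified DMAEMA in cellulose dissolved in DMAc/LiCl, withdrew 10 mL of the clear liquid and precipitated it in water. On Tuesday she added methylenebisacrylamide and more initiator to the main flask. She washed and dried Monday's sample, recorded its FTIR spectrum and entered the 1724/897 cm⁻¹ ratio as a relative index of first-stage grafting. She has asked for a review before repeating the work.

Her workup is appropriate. The point to settle was whether the sample could contain crosslinked PDMAEMA particles. These form when DMAEMA polymerizes together with a divinyl compound, even if the liquid stays pourable. Cellulose regenerates around them in water, they survive every wash, and their ester groups can make up most of the apparent grafting. A sample of that kind must first be diluted fivefold with DMAc/LiCl, centrifuged and filtered.

Hers left the flask a day before the crosslinker went in. Its free PDMAEMA is therefore uncrosslinked and can be washed out, so a particle separation would add nothing. She should repeat the routine as follows.

1. Withdraw 10 mL at the end of the first stage, again ahead of the crosslinker addition.
2. Pour it directly into excess deionized water with stirring. About 500 mL is reasonable.
3. Leave the solid in water for about five days, replacing the water every two days. This is the step that matters most for her sample, because it removes free polymer along with monomer, salt and solvent.
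4. Dry the solid under vacuum until its mass stops changing.
5. Collect the spectrum, using the same settings and baseline treatment for every batch.
6. Divide the ester intensity at 1724 cm⁻¹ by the glycosidic intensity at 897 cm⁻¹, and compare this value between first-stage batches.

She has also described the result correctly. The ratio tracks how much PDMAEMA stays with the cellulose after washing. It does not by itself establish covalent attachment, because some chains may remain entangled, and she would need standards of known composition to turn it into a mass percentage. Neither limit prevents the comparison she intends. Her entry can stand as written, and the repeat can go ahead unchanged.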